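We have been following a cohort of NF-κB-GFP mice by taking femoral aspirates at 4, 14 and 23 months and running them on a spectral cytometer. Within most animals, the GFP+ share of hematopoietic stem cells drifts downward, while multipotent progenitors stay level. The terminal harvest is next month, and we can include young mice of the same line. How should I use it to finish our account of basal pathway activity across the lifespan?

Reserve fresh marrow at both ages for measurements that do not depend on GFP. Stain phospho-p65 (Ser536) in pooled lineage-negative Sca-1+ c-Kit+ (LSK) cells, and measure Il6 transcript, surface IL-6R and surface TLR4 in stem cells. Let these decide which way basal activity has moved.

Your downward curves could accompany rising signaling. Persistent low activity may never register as GFP, and strongly activated old stem cells may differentiate and stop being counted. Sampling the same mouse repeatedly corrects neither problem.

Use the remaining cells to interpret the curves. Incubate matched LSK aliquots for eight hours with or without 200 ng/ml LPS plus 1 µg/ml Pam3CSK4. Weak induction would point to silencing or impaired signaling. Also seed 500 GFP+ and 500 GFP− stem cells separately in methylcellulose, replate 5,000 cells on day twelve, and calculate 1 − (GFP+ secondary colonies / GFP− secondary colonies).

If old mice show higher endogenous readouts, normal induction and a larger deficit, loss of activated stem cells is plausible and fits your level progenitor values. Present it as a hypothesis unless you trace their fate.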